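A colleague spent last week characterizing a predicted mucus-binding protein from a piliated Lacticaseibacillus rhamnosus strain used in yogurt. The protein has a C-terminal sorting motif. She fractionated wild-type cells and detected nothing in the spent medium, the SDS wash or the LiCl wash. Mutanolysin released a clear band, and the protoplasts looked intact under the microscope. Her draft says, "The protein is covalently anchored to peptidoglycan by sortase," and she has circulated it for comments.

The conclusion goes beyond the data, because a protein can give this entire pattern in cells that have no sortase. SDS and LiCl disrupt only some non-covalent interactions, and dissolving the wall releases whatever was stuck to it or caught inside it. Intact protoplasts argue against lysis but reveal nothing about the bond. The motif makes anchoring plausible without showing that it happens. How often proteins mimic anchoring is unknown, so she should test her own as follows.

1. Add a sorting-motif mutant or a strain lacking all sortases. This is the essential change. Removing only the housekeeping enzyme from a piliated strain could leave a pilus sortase at work. Include a deletion of the target to verify the antibody.
2. Grow the strains in parallel and save the medium from each.
3. Divide the cells into four aliquots. Treat one with 0.5% SDS for 90 minutes at 25 °C, one with 1 M LiCl for an hour at 42 °C, one with buffer alone, and one with mutanolysin in 0.5 M sucrose plus protease inhibitors.
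4. Load equal cell equivalents, using optical density multiplied by culture volume. Probe for a known non-covalently bound protein to show that the washes worked.
5. Compare the strains in every fraction. Movement into the medium or either wash in the mutant supports sortase-dependent or motif-dependent anchoring, even if a substantial band persists in the digest. Looking only at the digests could hide that result.
6. If the strains look alike, treat the fractionation as inconclusive. Ask whether the protein remains on purified walls boiled in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis shows the bond itself.

Until then, the draft should say that the protein is tightly associated with the wall, as expected for a sortase substrate, but that strong non-covalent binding remains possible.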